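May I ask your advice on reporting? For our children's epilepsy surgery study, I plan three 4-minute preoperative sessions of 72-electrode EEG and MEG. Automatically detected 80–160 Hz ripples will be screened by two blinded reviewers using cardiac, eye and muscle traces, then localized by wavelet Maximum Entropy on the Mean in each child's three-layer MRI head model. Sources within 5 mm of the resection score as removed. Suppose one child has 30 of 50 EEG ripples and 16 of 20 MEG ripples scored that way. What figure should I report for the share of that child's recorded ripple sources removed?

Your method takes each accepted ripple, estimates where on that child's cortex it arose, and checks that location against the resection plus 5 mm. The denominator is therefore the ripples you recorded and localized, and the numerator is those whose estimated sources meet your rule. EEG and MEG sample these differently, since MEG mainly sees tangential currents in sulcal walls, while EEG also sees radial ones and is more affected by the skull.

I do wonder whether such faint signals could be placed in the wrong cortex. Blinded review against cardiac, eye and muscle traces removes the main impostors, the individual head model limits geometric error, and wavelet Maximum Entropy on the Mean is suited to brief oscillations in noise. Some error will remain, perhaps a centimetre or so as a rough guide, and it could move sources near the margin in either direction. That would matter if you were claiming that a particular patch of remaining cortex generates ripples. Here you are reporting how the estimated sources overlap the resection under a fixed rule, and nothing you describe justifies adjusting those counts.

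So I would report 60% for EEG (30 of 50) and 80% for MEG (16 of 20), calling each the proportion of localized ripple sources within 5 mm of the resection. Keep the counts visible, because one ripple moves the MEG figure by five percentage points, and these numbers are too small to establish that the two methods differ.

If you need one figure for the child, pooling gives 46 of 70, or about 66%, with any ripple seen simultaneously by both methods counted twice unless you merge it first. I would lead with the separate 60% and 80%, and label the 66% as pooled detections.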